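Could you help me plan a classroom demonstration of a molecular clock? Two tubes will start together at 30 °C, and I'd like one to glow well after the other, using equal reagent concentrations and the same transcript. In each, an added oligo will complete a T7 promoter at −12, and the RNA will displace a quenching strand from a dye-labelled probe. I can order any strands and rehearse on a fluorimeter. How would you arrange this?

Use the position of the leftover nick as your clock. The two placements look interchangeable on paper, but a non-template nick gives slower transcription.

For the early tube, keep the non-template strand continuous and have the oligo complete the template strand. For the late tube, keep the template continuous and have the oligo complete the non-template strand. Expect that tube to take about twice as long.

Rehearse both with your transcript and one enzyme batch, recording full curves. Schedule the viewing between the two measured half-times, before both tubes saturate.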